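How much can one dose reveal about a mutant? Indole protects Pseudomonas bacteria against an antibiotic, but mutations can move the protective concentration, possibly by altering a balance between defence and stress. A mutant that seems defenceless at the usual dose may be protected at another. In general, candidates have their own response curves, and a gap at one point may close elsewhere.

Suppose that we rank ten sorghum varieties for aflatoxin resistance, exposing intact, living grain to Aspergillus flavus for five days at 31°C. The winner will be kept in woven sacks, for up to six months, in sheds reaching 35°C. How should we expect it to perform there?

Match the parts:

| Bacteria | Sorghum |
|---|---|
| Strains | Varieties |
| One indole dose | One incubation temperature |
| Gap closes at another dose | Winner's lead may close in the shed |

The assay could therefore promise more protection than farmers will get. The error also runs the other way from the bacterial one: there the apparent failures need retesting, and here the apparent successes do.

For sorghum this is only a suspicion. It comes from maize, where a line resistant at 31°C can carry as much aflatoxin as a susceptible one at 35°C, probably because heat weakens the kernel's resistance while hardly restraining the fungus. To settle it, test the sorghum finalists and a susceptible check concurrently at both temperatures, with three replicates in each of two runs. Prefer the variety whose worse mean toxin level is lowest.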